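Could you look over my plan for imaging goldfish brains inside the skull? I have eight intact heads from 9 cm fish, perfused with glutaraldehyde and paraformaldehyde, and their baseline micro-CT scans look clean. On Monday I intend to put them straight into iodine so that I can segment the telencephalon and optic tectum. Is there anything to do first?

Your images will record X-ray absorption by iodine, which accumulates heavily in lenses. The resulting beam hardening can darken neighbouring brain, and unstained baselines give no warning.

Before Monday, nick each eye where cornea meets sclera, sever the lens's ligament and muscle, and lift the lens out gently. Leave the eye cups seated and the skull shut. Stirred aqueous 1% iodine with 2% potassium iodide (w/v), 50 mL changed daily, should reach the brain in about four days. The artefact is known from pilot observations only, so inspect your stained scans for orbital streaks.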